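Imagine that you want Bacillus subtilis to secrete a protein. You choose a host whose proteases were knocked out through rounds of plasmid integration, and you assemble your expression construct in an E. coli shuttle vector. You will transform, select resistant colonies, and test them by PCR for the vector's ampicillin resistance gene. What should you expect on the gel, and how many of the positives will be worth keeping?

Most of us would count the bands and call each one a success. Yet you could see a band in every lane even if you picked untransformed cells. Building a host by plasmid integration can leave E. coli vector DNA around a chromosomal marker. WB800N, for example, carries bla, the ColE1 origin and much of tetA.

So read your strain's construction history, give the untransformed host its own lane, and replace any primers that amplify it.

Will primers for your own gene finish the job? They tell you that the gene is somewhere in the cell. B. subtilis recombines homologous DNA, so a vector that matches the chromosome may integrate and give you resistance with no free plasmid. I can't tell you what fraction to expect, because that frequency isn't established.

Where sequence is shared, spend a day or two finding out. Miniprep several clones after lysozyme treatment, and run the DNA uncut and digested beside the original plasmid. Keep those showing free plasmid and the full fragment pattern. If many fail, try a host without vector remnants first.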